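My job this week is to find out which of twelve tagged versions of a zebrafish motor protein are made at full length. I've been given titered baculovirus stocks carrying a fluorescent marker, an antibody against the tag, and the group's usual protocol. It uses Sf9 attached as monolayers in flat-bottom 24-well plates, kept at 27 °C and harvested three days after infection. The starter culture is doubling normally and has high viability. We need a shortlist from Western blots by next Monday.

The main thing is to infect equally dense, healthy monolayers at the same multiplicity, so that differences on the blot reflect the constructs. For each stock, the volume to add is the cell number times the desired multiplicity, divided by the titer in infectious units per milliliter.

Infected Sf9 in plates do make me think about mixing. In suspension cultures in 2-mL, round-well, U-bottom blocks on a 3-mm orbit, the cells swell and can settle at speeds that suited them before infection, which is why those cultures need about 1,200 rpm. Mine are attached to the plastic under a shallow layer of medium. They belong on the bottom, and there is no suspension to maintain. I'll follow the ordinary stationary protocol.

1. I'll seed duplicate wells for each construct from one well-mixed culture, allow about an hour for attachment, and check that the layers are even and subconfluent.
2. I'll add each stock at the protocol's multiplicity and bring all wells to the same volume. Uninfected wells and a stock known to express a tagged protein will serve as controls.
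3. The plates will sit at 27 °C in a humidified box for three days.
4. Before harvest, I'll check fluorescence. A poorly infected well needs repeating before I can judge its construct.
5. I'll collect the cells, including any that have detached late in infection, and lyse them in equal volumes of cold buffer with protease inhibitors.
6. I'll load equal amounts of total protein, confirm the transfer with a total protein stain, and probe for the tag.

A construct makes the shortlist if both wells give a band of the expected size that is absent from the uninfected control. Where several qualify, I'll favor those with the strongest full-length band and the fewest smaller fragments.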